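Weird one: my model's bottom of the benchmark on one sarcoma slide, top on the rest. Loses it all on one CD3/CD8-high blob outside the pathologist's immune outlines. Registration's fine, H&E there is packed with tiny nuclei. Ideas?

Your model has probably found a real lymphoid aggregate, since hand-drawn outlines can omit even dense ones. High CD3 and CD8 over densely packed tiny nuclei, with good registration, is just what T cells should look like. The benchmark would then be rewarding the other models for missing it.

Ask whether the original outlines were meant to be exhaustive, and have a second pathologist blindly grade infiltration in spot-sized crops from the blob, shuffled with outlined and random spots. Grades above the random spots and resembling the outlined ones indicate an omission. The main alternative in a sarcoma is a small round cell tumor component with T cells mixed in. Morphology will usually separate the two, and CD3 staining on an adjacent section should settle any doubt. Prefer the stain if your model also uses the H&E, since it and the reviewer could make the same mistake. Meanwhile, plot that sarcoma's tumor markers, plus MS4A1, CXCL13 and CCL19 in case it's a tertiary lymphoid structure.

Rescore every model with the blob masked to see whether your ranking recovers, and look at what the others called there. If they also called it immune, check whether your larger predicted area or higher scores explain the extra penalty.

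If the aggregate is confirmed, request a label correction and the same blinded review of disputed regions for all models, so the revision doesn't favor yours. Report both sets of scores. If the labels are frozen, keep the official result and show the H&E and marker maps beside it.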